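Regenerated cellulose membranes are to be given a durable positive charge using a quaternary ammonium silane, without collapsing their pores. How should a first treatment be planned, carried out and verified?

Start with a dilute aqueous silane soak followed by a heat cure with glycerol in the pores. Heat promotes bonding, while glycerol limits collapse on drying. Choose a short-chain trimethylammonium silane if possible, because the common octadecyl type can make pores hydrophobic or block them.

1. Cut coupons for three groups: untreated, processed without silane, and fully treated. Wash out preservatives, measure water flux, and check the temperature limit of any backing.

2. Prepare 1 wt% active silane in 80:20 water/ethanol at pH 4 to 5 with acetic acid, allowing for the solvent in the stock. Hydrolyse for 30 minutes in a plastic container, since glass takes up silane.

3. Soak the wet coupons for two to four hours at room temperature with gentle shaking, adding glycerol to about 15 wt% for the last 30 minutes.

4. Blot lightly and cure at 80 °C for an hour, held flat. Don't rinse first, as the silane condenses slowly at this pH and nearly all of it can wash off.

5. Wash in 50% ethanol, then 0.5 M sodium chloride to displace electrostatically held silane, then water. Store wet.

6. Check charge with an anionic dye such as Acid Orange 7, which should survive rinsing far better than on the controls. Streaming potential, if available, confirms the sign.

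7. Repeat the flux measurement and compare rejection of a neutral dextran near the cutoff. Keeping about 80% of the flux is a reasonable first target. Recheck charge after a week in the intended feed.

If flux also falls in the silane-free control, drying is responsible, so use more glycerol or cure wet at 60 °C overnight. If it falls only with silane, halve the concentration. Charge that washes away calls for a longer cure or less glycerol, which competes for the silane.

If you must rinse before curing, or the wet cure leaves little charge, try a bath adjusted to pH 8 with dilute sodium hydroxide for 24 hours at room temperature. This helps the octadecyl type resist washing, probably because it condenses during the soak, but also forms aggregates that could block pores. It may not carry over to short-chain silanes or membranes kept wet, so repeat the washes and the dye and flux checks.

For sustained use above about pH 9, siloxane bonds are a poor anchor. Grafting glycidyltrimethylammonium chloride in dilute sodium hydroxide is then the better route, and it needs no drying.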